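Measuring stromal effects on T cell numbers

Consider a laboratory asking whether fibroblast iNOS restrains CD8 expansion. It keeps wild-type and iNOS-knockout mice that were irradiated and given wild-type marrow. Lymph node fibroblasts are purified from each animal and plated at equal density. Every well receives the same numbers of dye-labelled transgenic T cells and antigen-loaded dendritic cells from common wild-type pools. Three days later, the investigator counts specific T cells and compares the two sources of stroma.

Such counts arise as a known starting population divides and dies within a closed well. In a living node, entry and exit also contribute. That matters in irradiated iNOS-deficient hosts, whose nodes may fail to trap lymphocytes, so their swelling must be verified before counts are interpreted. Here the chimeras supply only fibroblasts, and the pipette determines how many T cells arrive. Recruitment cannot differ, and direct comparison is sound.

Count live specific cells with beads and divide by the number seeded to obtain net expansion. Average replicate wells for each stromal donor, then compare log values between genotypes, treating each donor mouse as one observation. Report the fold difference with its confidence interval. Use dye dilution to assess division and a viability stain to assess death. The customary wells without antigen and without stroma provide the baselines.

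Greater expansion on knockout fibroblasts indicates that stromal iNOS suppresses T cells under these conditions. Because coculture can exaggerate suppression, the size of the effect should be reported as an in vitro estimate.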